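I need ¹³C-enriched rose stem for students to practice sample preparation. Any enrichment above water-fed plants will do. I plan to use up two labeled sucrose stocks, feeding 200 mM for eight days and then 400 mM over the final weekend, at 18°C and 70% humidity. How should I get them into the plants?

The customary route is a cotton wick, which raises the question of strong solutions depositing solids in transit, probably as they dry. Sugar can crystallize on rose wicks at 300 mM or more, reducing the dose unpredictably, so experiments that depend on such doses need a cut rachis instead.

Your weekend feed may well crystallize. By then, though, eight days at 200 mM will have labeled the stem, and you don't need any particular amount. Even losing the whole second stock wouldn't change that.

Use an ordinary protected wick, passed through a 0.5 mm hole about 5 mm below a node. Keep the tube filled, and harvest that internode for the class.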